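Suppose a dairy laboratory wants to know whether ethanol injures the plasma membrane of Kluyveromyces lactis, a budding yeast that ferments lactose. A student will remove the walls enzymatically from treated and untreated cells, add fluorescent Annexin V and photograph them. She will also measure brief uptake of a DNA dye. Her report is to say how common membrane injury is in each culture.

**Why might counting every Annexin V patch mislead her?**

In wild-type Saccharomyces cerevisiae from rich medium, digested cells show patches at bud scars without any added stress. Counting those mistakes background for injury. This is not established for her species, so she must check where patches fall in untreated cells.

**How should she sort the patches?**

She should follow Annexin V with Calcofluor white, discard patches on chitin rings, which are scars, and keep the rest. Patches on chitin spots stay in, since that is where detergent damage appears in S. cerevisiae. Her images will show whether ethanol gives a similar pattern.

**Would low dye uptake show that ethanol is harmless?**

No. She should compare no addition, ethanol, 20 mM EGTA, and both. EGTA greatly raises uptake in S. cerevisiae under mild SDS, but it might either block resealing or aggravate damage, so neither reading is an exact wounding rate. If her untreated patches lie mostly on rings, she should report the percentage of cells with signal outside rings in each culture.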